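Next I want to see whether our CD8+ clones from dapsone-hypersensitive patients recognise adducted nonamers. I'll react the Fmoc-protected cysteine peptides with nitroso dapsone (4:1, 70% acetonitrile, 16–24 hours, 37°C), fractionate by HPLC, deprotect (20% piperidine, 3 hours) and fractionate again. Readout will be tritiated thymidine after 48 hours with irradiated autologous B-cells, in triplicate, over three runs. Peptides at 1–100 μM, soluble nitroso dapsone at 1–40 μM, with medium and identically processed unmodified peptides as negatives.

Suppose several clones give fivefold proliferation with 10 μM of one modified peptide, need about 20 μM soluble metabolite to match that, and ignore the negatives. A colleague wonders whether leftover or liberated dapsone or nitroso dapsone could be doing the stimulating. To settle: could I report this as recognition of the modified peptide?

Free compound could reach the wells by surviving purification or by leaving the peptide. After the reaction, excess nitroso dapsone is present as itself and as hydroxylamine, amine and azoxy products. The first fractionation separates these from the hydrophobic Fmoc peptide. Deprotection then shifts the peptide's retention, so a contaminant that co-eluted once is unlikely to do so again. Anything released by piperidine also faces that second separation. Trace carryover is plausible, but matching the response would take about two moles of metabolite per mole of peptide.

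In culture, some adduct might hydrolyse or be degraded. With one adduct per peptide, however, complete release from 10 μM gives only 10 μM, half the concentration needed, and realistic release is much lower. Cleavage of a sulfinamide would mainly yield dapsone, so a dapsone-cross-reactive clone deserves thought. However, the parent drug typically needs tens to hundreds of micromolar to stimulate such clones, well above the few micromolar plausibly released. A dapsone titration would document this directly.

The peptide itself can also change along the way. Nitroso compounds can oxidise cysteine without remaining attached, and piperidine can remove labile adducts. Those products should largely separate on HPLC, and mass spectrometry of the final fraction will establish what was collected. Ordinary losses would reduce the true adduct concentration, strengthening the potency argument. The silent, identically processed peptides also exclude the native sequence and processing reagents as explanations.

Yes, this can be reported as recognition of the modified peptide, with the usual confirmation of the final product's mass and purity. Neither leftover nor liberated compound plausibly explains a fivefold response at 10 μM when about 20 μM soluble metabolite is required. Presenting both dose curves together answers the colleague's question, although it does not show that the same peptide is presented naturally in patients.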